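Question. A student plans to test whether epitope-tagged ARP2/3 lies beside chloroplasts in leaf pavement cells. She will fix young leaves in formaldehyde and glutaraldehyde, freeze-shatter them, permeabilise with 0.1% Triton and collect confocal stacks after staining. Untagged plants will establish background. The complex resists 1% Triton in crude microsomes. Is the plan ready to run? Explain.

Model answer. The plan requires a peripheral complex to remain in place while membranes are opened. A treatment aimed at one component often dislodges others, which are then underestimated. Thus EDTA, used to remove part of ATP synthase from cyanobacterial membranes, also detaches their light-gathering antennae.

Here Triton is meant for lipid but may also take ARP2/3, so a real pool beside chloroplasts could be missed. Untagged plants cannot reveal a false negative.

She should change the fixation. Resistance in microsomes does not prevent the complex from washing out of aldehyde-fixed cells, although the evidence is only qualitative. She should first crosslink for 20 minutes with 400 µM fresh MBS, then fix for an hour with 200 µM MBS, 2% formaldehyde and 0.5% glutaraldehyde. Both solutions should contain 0.05% Triton and no Tris, glycine or thiols, which consume MBS. She can then permeabilise as planned.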